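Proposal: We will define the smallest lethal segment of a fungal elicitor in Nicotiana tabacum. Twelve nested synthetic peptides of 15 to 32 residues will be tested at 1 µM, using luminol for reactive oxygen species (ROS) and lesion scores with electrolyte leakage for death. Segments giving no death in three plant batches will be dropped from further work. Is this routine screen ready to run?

Review: The elimination rule judges each sequence by its performance as an unattached fragment. Activity can depend on what a segment is joined to, and one response may depend on this more than another. Such a rule can discard sequences that lack no essential residue.

In the related N. benthamiana, peptides from one elicitor family can produce ROS but no visible death, although the corresponding carrier fusions kill at 1 µM. Differences in stability or conformation are plausible but unproven. Should tobacco behave likewise, this screen would overstate the minimum or find none, and there is no assurance that measuring leakage would help.

Please add a pilot before treating any nonlethal peptide as inactive. Locate the core by peptide-triggered ROS, then prepare exactly that segment as an uncleaved fusion to His-tagged maltose-binding protein (MBP). Compare both forms at equal molarity, well above the full-length half-maximal dose in tobacco, with identically purified MBP and the full-length fusion on each leaf. Score days two to five in three independent experiments. Reliable killing by the peptide would clear the present plan. If only the fusion kills, move the death series to fusions and retain the peptides for ROS.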